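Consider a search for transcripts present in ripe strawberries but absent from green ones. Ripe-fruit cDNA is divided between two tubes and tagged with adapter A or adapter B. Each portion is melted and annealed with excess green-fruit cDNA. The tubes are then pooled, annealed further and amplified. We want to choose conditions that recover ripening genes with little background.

A fragment's single-stranded concentration follows dC/dt = −k₁C², where k₁ is its reassociation constant. After the first incubation,

C = C₀/(1 + k₁C₀t₁).

Abundant fragments therefore converge on 1/(k₁t₁). Increasing t₁ evens out abundance while depleting single strands.

Only A–B duplexes amplify exponentially, and they form after pooling. With effective rate constant k₂, the fraction of leftovers pairing during time t₂ is x/(1 + x), where

x = k₂Ct₂ ≈ (k₂/k₁)(t₂/t₁).

A longer t₁ thus costs twice: fewer strands remain, and a smaller fraction pair. Pooling alone leaves k₂/k₁ at one. Although these equations decline smoothly, PCR has a detection floor, so beyond roughly 18 hours the library can disappear altogether.

The remedy is to increase k₂ through crowding. Run the first hybridization for about 45 hours at 68 °C in 5% polyethylene glycol (PEG). Pool without melting, then reach 15% by adding V × (15 − 5)/(S − 15) of S% stock to volume V. Hybridize for 24 hours more.

The model cannot locate the floor for strawberry cDNA. Test several t₁ values with and without extra PEG, checking product and marker enrichment.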